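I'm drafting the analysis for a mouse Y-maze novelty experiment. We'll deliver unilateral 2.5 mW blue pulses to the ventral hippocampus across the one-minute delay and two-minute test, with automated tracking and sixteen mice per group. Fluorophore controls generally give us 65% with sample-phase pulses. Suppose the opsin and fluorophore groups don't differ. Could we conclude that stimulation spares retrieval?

Your conclusion rests on a control procedure staying harmless after it has been moved into the measurement period. If it drives the outcome where the treatment would, equal scores can mean that both groups are affected. Pharmacologists face this with PIR3.5, a nominally inactive compound that, for unknown reasons, kills some leukaemia cells more readily than the inhibitor it controls for. Against that reference, the inhibitor seems to have no specific effect.

Your equivalent is the light itself. If it strips the controls of their preference, you could declare retrieval intact when you had no means of seeing it fail.

Even at your low power, delay-plus-test light can put opsin-free mice at about 50%, while the same light during sampling leaves preference intact. Visual distraction is probably responsible, though the evidence is thin. Drop the 65% assumption, and pilot tethered controls with no light and with each schedule. In the final analysis, test the delay-plus-test controls against 50% before comparing groups. If both groups are at chance, report that the assay failed and shows neither impaired nor spared retrieval.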